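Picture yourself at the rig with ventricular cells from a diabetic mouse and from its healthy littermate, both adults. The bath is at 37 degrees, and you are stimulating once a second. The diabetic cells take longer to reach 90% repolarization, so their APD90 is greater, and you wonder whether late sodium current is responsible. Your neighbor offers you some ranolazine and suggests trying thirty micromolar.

Expect that to make the action potential longer. Yes, ranolazine inhibits late current, and yes, mice have hardly any IKr for it to block. Presumably it hits something else, so it cannot settle your question.

Reach for ten micromolar eleclazine, which is more selective, and give it to both groups. Even healthy cells should shorten, which suggests that ordinary late current matters too. Then compare the groups' percentage changes from baseline, with vehicle controls alongside. The evidence here is modest, so try a few of your own cells first.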